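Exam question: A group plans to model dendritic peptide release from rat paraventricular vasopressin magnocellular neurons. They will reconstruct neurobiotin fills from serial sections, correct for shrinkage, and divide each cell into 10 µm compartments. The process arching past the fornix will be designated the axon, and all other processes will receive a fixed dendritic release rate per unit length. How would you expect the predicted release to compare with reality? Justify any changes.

Model answer: One class is identified by positive evidence, while the other is assigned by exclusion. Errors under such a rule run mainly one way, since every unrecognised member of the first class joins the second and inherits its assumed properties.

Here any further axon becomes a length of secreting dendrite. Even with a correct release rate, the model would then overstate both the amount of dendritic release and the territory it covers. It might attribute peptide near the third ventricle to dendrites while omitting a projection descending toward the suprachiasmatic nucleus.

The risk is real because these neurons can have two to four axon-like processes originating on the soma or proximal dendrites. Not every cell need have them, so no fixed correction will serve.

The group should trace each process completely before assigning compartments, searching past myelinated tracts, where label can disappear and resume. They should allow for two main axons and distinguish their collaterals from independent processes. The latter qualify as axon-like by containing vesicular glutamate transporter 2, travelling far at constant diameter, or branching extensively into thin strings of beads. Short beaded processes on dendrites should be counted separately as unclassified, and the model run with and without them.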